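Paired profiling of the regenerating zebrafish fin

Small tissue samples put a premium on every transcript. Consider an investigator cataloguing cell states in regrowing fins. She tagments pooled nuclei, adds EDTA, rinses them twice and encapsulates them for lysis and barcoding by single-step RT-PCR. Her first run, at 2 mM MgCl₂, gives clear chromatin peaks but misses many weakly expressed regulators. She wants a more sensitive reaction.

Raise MgCl₂ to 4 mM, but protect the chromatin library at the same time. Before forming droplets, add an unamplifiable decoy duplex to 1 µM and an oligonucleotide complementary to the Tn5 adapter to 0.5 µM, both as final droplet concentrations. The oligonucleotide needs a blocked 3′ end so that it cannot be extended. Begin with 90 minutes of reverse transcription at 42°C, and fill the transposition gaps before denaturing.

Simply adding magnesium or incubating longer buys RNA at the expense of the ATAC fraction of reads in peaks (FRiP). Rinsed nuclei seem to retain Tn5, which resumes cutting once lysis exposes their DNA, and free adapters, which can act as primers. The decoy is meant to divert the former and the blocker to cover the latter.

This explanation is mostly inference, and support for the recipe comes from mouse material. For fish, divide one preparation among 2 mM, plain 4 mM, and 4 mM with decoy, blocker or both. At matched depth, look for low-magnesium FRiP together with high-magnesium RNA counts, and confirm that barcoding remains efficient.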